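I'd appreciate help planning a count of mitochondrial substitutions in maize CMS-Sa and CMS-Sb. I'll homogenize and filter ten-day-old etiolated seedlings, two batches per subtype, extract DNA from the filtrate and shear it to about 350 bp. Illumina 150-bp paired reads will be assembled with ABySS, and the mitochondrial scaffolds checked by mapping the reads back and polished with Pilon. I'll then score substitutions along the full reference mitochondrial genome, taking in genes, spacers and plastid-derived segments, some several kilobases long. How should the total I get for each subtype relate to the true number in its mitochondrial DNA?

A polished assembly would ordinarily give a total close to the true count. However, etiolated seedlings contain abundant etioplast DNA, which your filtrate retains. Fragments of 350 bp cannot anchor the interiors of kilobase-long plastid-derived segments to mitochondrial flanks, so the two versions can collapse together. Plastid reads will probably outnumber mitochondrial reads there, leading Pilon to favour plastid bases that you would score as substitutions. Remapping and a second batch would reproduce the error.

Expect inflated totals for both subtypes, with the excess clustered in those segments, where some real substitutions could also be hidden. Mask them and report the remainder, or resolve them with long reads spanning into mitochondrial flanks.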